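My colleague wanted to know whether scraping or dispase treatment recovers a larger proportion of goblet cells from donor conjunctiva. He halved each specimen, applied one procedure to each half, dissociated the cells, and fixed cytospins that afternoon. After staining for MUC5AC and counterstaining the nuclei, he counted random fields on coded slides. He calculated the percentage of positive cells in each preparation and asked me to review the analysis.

His approach is sound. MUC5AC staining deserves suspicion when it is offered as proof of ongoing production in conjunctival cells expanded for days or weeks. Under those conditions, the transcript can disappear while cells still carry enough mucin to stain.

I therefore looked at when the slides were made. He fixed them on the afternoon of isolation, so the cells never went through an outgrowth period. He is also using their mucin simply to identify them, and stored mucin serves that purpose well in freshly recovered epithelium. A transcript time course would add nothing to this decision.

He should keep his calculation, which is 100 times the number of intact MUC5AC-positive cells divided by the number of intact nucleated cells. Coding the slides and choosing fields at random already guard against selective counting. Since the halves share a donor, he should subtract one percentage from the other within each specimen and report the mean difference with its confidence interval. I told him to go ahead and choose his isolation procedure on that basis.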